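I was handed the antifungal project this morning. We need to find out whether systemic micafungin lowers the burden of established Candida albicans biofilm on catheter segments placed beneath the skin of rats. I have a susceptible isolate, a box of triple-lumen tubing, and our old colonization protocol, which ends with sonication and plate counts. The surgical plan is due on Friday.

I should slice every segment along its length before adding yeast, then implant it with the exposed channels down on the underlying tissue. Whole segments were fine when we only wanted colonization. Now a drug has to reach the cells, and these implants have no blood running through them. Once tissue and immune cells block the ends, yeast inside could escape exposure and still turn up on my plates. I might reject a useful antifungal.

The three channels need attention, since one cut could leave a channel closed. I'll inspect each 1 cm piece before coating it in serum overnight. At surgery I'll check for flipped or overlapping pieces, including in vehicle animals, and at removal I'll note orientation and plugging.

How much will this matter for micafungin? I don't know, because the support is thin and concerns antibacterial treatment. A small pilot with whole and sliced segments, each with drug and vehicle, should tell me. Even a good response will only demonstrate activity against biofilm touching tissue, so I won't claim that it clears closed catheters.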